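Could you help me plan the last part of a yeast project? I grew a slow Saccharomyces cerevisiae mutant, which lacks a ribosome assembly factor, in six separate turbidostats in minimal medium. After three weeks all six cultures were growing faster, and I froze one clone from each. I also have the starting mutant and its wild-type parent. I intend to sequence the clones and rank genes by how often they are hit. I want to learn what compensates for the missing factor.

Run independent wild-type cultures through the same turbidostat regime, then isolate and sequence clones from them too. The instrument rewards anything that improves growth or retention in the vessel. One gene could therefore be hit in all six clones without relating to ribosome assembly, while the real suppressors each appear once.

Sequence both starting strains and subtract their variants from their own descendants, including large deletions and copy number changes. Compare the backgrounds gene by gene, and mark genes hit in both as probable adaptations to the culture conditions. Then sort the mutant-only changes by pathway. Different genes that converge on ribosome assembly would be your best leads.

Absence from a few controls is weak evidence. Two controls will miss a gene hit in half of wild-type lineages a quarter of the time, so sequence any doubtful gene in more independently evolved wild types.

I cannot say how much general adaptation your runs produced, and shared changes may still help. Check whether ribosome profiles recover, rebuild both kinds of change singly and together in the starting mutant, and test the shared change in wild type. Measure growth promptly, and report candidates until then.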